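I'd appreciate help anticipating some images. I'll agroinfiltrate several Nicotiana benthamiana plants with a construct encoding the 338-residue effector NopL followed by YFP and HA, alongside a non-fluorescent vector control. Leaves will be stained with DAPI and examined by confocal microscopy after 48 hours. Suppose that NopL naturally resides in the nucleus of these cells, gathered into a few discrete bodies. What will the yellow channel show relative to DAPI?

The yellow signal will report where the fusion protein goes, so the main question is whether the tag could change NopL's distribution. NopL is roughly 37 kDa, and YFP and HA bring it to about 65 kDa. That slows passive entry through nuclear pores, but it should not prevent active import or entry with a binding partner.

Could YFP itself gather in structures that you would then attribute to NopL? Free YFP does enter plant nuclei, but it spreads diffusely through the nucleoplasm and the thin layer of cytoplasm around the vacuole. Its weak tendency to dimerise might enlarge existing bodies at very high expression, but it is unlikely to create a few distinct nuclear foci on its own. Your non-fluorescent control only measures autofluorescence, so a free YFP infiltration would show this distinction directly. Some cleavage of the fusion is also possible, but that would add a diffuse haze, and it would have to be extensive to obscure bright foci. An anti-GFP blot would reveal it.

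You should therefore see a few bright yellow spots inside each DAPI-stained nucleus of the expressing epidermal cells, perhaps over a faint nucleoplasmic glow, with little cytoplasmic signal. DAPI will cover the broader nuclear area, and the spots need not coincide with its brightest chromatin patches. Their number and size will vary with expression and focal plane, and untransformed cells will show DAPI alone. The vector control should have no yellow nuclear spots, although chloroplasts and damaged tissue may give some background.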